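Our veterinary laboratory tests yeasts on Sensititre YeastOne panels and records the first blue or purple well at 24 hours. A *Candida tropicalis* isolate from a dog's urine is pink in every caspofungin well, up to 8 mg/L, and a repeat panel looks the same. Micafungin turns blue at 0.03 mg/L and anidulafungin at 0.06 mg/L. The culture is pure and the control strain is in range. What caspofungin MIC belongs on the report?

**Possible cause.** The indicator responds to metabolism, which can continue in cells whose growth is inhibited. In *Candida auris*, this can leave a wild-type isolate pink at all caspofungin concentrations, just like an *FKS1* mutant. Your low results for the other two echinocandins make a similar artifact worth checking.

**Action.**

1. Examine the caspofungin well bottoms with a magnifying mirror, disregarding their color.
2. Find the lowest concentration with about 50% less growth than the drug-free well. Record it as a provisional MIC, marked as read by growth. Enter >8 mg/L only if no well qualifies.
3. Retain the color endpoints for micafungin and anidulafungin, because judging those by growth can hide resistance.
4. Interpret those two drugs with *C. tropicalis* criteria. The screen that suggests an *FKS1* mutation when either exceeds 0.25 mg/L is specific to *C. auris*.

**Before reporting.** This reading is subjective, off-label and supported only by limited *C. auris* evidence. Confirm your isolate by reference broth microdilution, and sequence *FKS1* if doubt remains. Caspofungin alone should never establish echinocandin resistance.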